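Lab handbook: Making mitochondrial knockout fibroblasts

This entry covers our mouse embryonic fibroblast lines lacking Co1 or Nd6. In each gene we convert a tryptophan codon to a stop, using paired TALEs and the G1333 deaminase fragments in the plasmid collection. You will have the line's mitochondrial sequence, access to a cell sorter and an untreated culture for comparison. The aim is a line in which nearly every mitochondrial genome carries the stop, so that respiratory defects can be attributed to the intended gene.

Editing yield at a central cytosine depends on which TALE carries which fragment, because orientation influences the strand edited.

1. Locate the cytosine, which must follow a thymine. Tryptophan knockouts edit the noncoding strand, which is heavy for Co1 but light for Nd6.
2. Design two TALEs per side, centring the target in spacers of 14–20 base pairs. Guidance on orientation does not cover the edges.
3. Fuse G1333-C to the TALE recognizing the strand opposite the cytosine, and G1333-N to its partner. Thus G1333-C goes on the light-strand TALE for Co1 and the heavy-strand TALE for Nd6. Reusing one layout for both genes risks a weak editor.
4. Sequence sorted cells after a week alongside the reciprocal arrangement, since the rule comes from one cell line. Then compare all four pairings in the better orientation.
5. Divide mean non-target C-to-T frequency by the untreated value. If the ratio is high, add a 3′ hammerhead ribozyme, T2A linkage or both, because lower expression can bring it near one.
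6. Recheck target editing, which may drop. Allow about four rounds to approach homoplasmy.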